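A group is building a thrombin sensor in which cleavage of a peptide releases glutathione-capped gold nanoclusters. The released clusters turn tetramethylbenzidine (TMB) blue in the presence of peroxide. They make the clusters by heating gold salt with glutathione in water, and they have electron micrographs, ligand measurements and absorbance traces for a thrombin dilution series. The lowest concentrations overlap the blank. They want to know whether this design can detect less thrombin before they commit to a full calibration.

The usual approach is to accept the clusters and tune the cleavage step, but that leaves every released cluster working far below its attainable rate.

**1. What should the group change first, and why?**

They should raise the synthesis pH. Left alone, the mixture sits near pH 2, and clusters formed near pH 10 are roughly 30 times as active. Size and ligand content are similar either way, so their characterization gives no warning. Because the sensor reports cleavage through catalysis, weak clusters limit its sensitivity.

**2. How should they make the new reporter?**

Combine 14.72 mL of water with 2.00 mL of fresh 20 mM HAuCl₄, and quickly add 3.00 mL of 20 mM reduced glutathione. Add 280 µL of 1 M NaOH and verify a pH near 10 while the mixture is still unheated. Stir at 500 rpm and 70 °C for 24 hours, without borohydride or ethanol. Add the cysteine-terminated substrate peptide to the crude product at about 0.5 mM and continue heating for 12 hours. Exchange into phosphate-buffered saline three times on 10 kDa filters (5,000 × g, 15 minutes), then pass through a 0.22 µm filter.

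**3. How can they tell how much sensitivity they have gained?**

First compare peptide-free clusters made with and without base at equal gold concentration. Use TMB with 1 M peroxide near pH 3, since the readout still needs acid. Take the initial linear slope at 652 nm, subtract a cluster-free blank, and dilute if the trace curves early. A small difference calls for rechecking the growth pH and trying several NaOH doses.

Then repeat the thrombin series with the finished sensor. Expect a severalfold signal gain, well short of the gain for free clusters. Evidence here is thin, and the peptide attachment route may also matter, so the detection limit must come from their own calibration.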